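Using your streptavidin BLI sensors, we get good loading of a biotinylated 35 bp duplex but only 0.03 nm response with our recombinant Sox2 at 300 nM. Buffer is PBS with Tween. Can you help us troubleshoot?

The likeliest cause is that much less than 300 nM active Sox2 is reaching the DNA. Sox2 binds its site with low nanomolar affinity, so you should be near saturation, but the full-length protein readily aggregates, sticks to plastic and carries bacterial nucleic acid. Spin a fresh aliquot for 10 minutes at top speed and remeasure it. If much is lost, store it in 300 to 500 mM NaCl and dilute just before use. An A260/280 above about 0.8 calls for nuclease treatment and a heparin column.

Next, check the duplex. It needs a Sox motif about 10 bp or more from the biotin, and it must be annealed, since the biotinylated strand loads well alone. Reanneal with a 1.2-fold excess of the unlabelled strand and check on a native gel.

The assay conditions could also be suppressing the response. Dense DNA can hinder access, and Sox2 bends DNA sharply, which may compact the layer and offset the binding signal. Load to about 0.3 nm, and try 20 mM HEPES pH 7.5, 75 mM KCl, 1 mM DTT, 0.02% Tween 20 and 0.5 mg/mL BSA. Lower salt strengthens binding, while BSA limits losses.

For the next run, compare this buffer with PBS at 0, 100, 300 and 1,000 nM Sox2, allowing five minutes for association. Include DNA-free sensors and match any glycerol carryover in the baseline wells. Look at the raw traces before subtracting, because Sox2 sticking to the reference can cancel a real signal. If that sensor rises substantially, increase BSA to 1 mg/mL or more and keep the higher salt.

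If everything stays flat, run a gel shift with the same protein and duplex. No shift points to the reagents, best checked with a known Sox2 site or fresh protein. A clear shift points to the surface format, in which case fluorescence anisotropy is a good alternative.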